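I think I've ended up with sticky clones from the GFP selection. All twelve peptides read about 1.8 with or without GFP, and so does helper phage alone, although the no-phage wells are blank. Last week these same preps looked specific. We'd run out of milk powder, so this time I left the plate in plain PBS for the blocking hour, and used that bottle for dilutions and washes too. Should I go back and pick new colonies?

Don't pick new colonies yet. The likeliest cause is the unblocked plate. PBS alone leaves bare plastic for phage to stick to, and without Tween the washes remove them poorly. Helper phage has no peptide and gives the same signal, so your clones aren't implicated. The blank no-phage wells show that the detection antibody isn't responsible.

Repeat with the same preps on a freshly coated plate. Block full wells for an hour with 3% BSA in PBS, or 2 to 5% skim milk. Supermarket nonfat powder is fine and best matches last week's conditions. Dilute both phage and antibody in blocker with 0.05% Tween 20, and wash five or six times after each with PBS containing 0.05 to 0.1% Tween.

Run each clone and helper phage with and without GFP at last week's dilution, keeping the no-phage wells. A couple of deliberately unblocked wells with helper phage in plain PBS would test the explanation on the same plate.

I'd expect the specificity to return. If helper stays high in blocked wells, try tenfold and hundredfold less phage with fresh buffers. Only drop a clone if it still binds without GFP when helper at a similar titer is clean.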